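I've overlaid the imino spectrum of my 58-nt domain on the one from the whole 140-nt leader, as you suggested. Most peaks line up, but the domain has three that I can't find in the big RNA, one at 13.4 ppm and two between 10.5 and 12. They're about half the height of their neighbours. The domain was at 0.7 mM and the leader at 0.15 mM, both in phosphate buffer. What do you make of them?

My best bet is that some of the domain is dimerising at 0.7 mM. A hairpin can open and pair with a second copy, preserving the stem signals while creating new pairs from the loop. The 13.4 ppm peak fits a Watson-Crick pair, and the other two could be one G-U or U-U pair. Half height would fit a mixed population, although solvent exchange also weakens iminos.

The quickest test is to dilute an aliquot to 0.15 mM or below in exactly the leader's buffer, heat it to 95 °C for two minutes and snap cool. Do this without magnesium, and don't skip the heating, because an extended duplex can survive dilution. Record at the same temperature as before. If the three peaks shrink relative to their neighbours, a dimer is very likely, and a native gel of the original and refolded samples should confirm it. You can then fold dilute, keep the salt low and work at around 0.3 mM. If it returns, replace the offending loop with a stable tetraloop, provided it isn't functionally important.

If the ratios don't change, I'd next suspect the new ends. Any closing pairs or loop you added will give peaks absent from the leader, and native pairs beside the cut can shift and weaken through fraying. That is harmless. A second monomer fold matters more, and can arise if the cut leaves a strand free to mispair or removes a stabilising nucleotide. In that case, move each end separately by about 10 nt in both directions, since a shorter fragment can also recover the fold. Where extra peaks give way to missing ones, scan between those ends in single nucleotides, as one or two can sometimes tip the balance.

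A NOESY at 10 °C with about 150 ms mixing should separate those cases. An intense cross-peak between the two upfield iminos supports a wobble pair, and the sequential walk should locate it. Doubled connections along a stem point to two folds.

Before redesigning anything, check whether half-height peaks would even clear the noise in the leader spectrum, given its broader lines and lower concentration. With most peaks matching, the domain is probably largely correctly folded, and if the extras map to native or deliberately added pairs at its ends, carry on with it.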